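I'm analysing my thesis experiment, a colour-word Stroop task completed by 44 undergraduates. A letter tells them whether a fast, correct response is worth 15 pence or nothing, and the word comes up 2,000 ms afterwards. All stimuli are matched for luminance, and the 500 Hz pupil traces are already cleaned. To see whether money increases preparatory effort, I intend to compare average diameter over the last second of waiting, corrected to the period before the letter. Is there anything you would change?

Make the trace's steepness your primary outcome. Students probably mobilise effort just in time, and pupils respond slowly, so average diameter can hide a clear reward effect.

Take each student's condition averages from about −700 to +300 ms around word onset. With t in seconds and p as diameter, compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)², then run a paired test between rewarded and unrewarded slopes.

That interval is tentative. Settle its start beforehand from where the combined trace finally climbs, and check that neighbouring intervals agree in direction.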